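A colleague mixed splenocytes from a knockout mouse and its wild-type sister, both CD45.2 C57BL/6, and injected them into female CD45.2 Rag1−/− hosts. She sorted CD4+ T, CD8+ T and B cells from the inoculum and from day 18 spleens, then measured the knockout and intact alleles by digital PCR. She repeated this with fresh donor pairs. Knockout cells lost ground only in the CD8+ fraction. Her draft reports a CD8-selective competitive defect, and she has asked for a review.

Her reading is appropriate, and she can proceed with the ordinary comparison of output to input.

This pattern needs more caution when the wild-type competitor comes from a CD45.1 congenic strain. In CD45.2 Rag1−/− hosts, CD45.1 CD8+ T cells can finish two- to tenfold ahead of normal CD45.2 cells while CD4+ T and B cells stay level. Such experiments need a matched group with two wild-type donors to separate the gene from the strain background.

Her donors, however, are CD45.2 littermates, distinguished by the targeted allele itself. No congenic strain difference accompanies the knockout, so there is no congenic baseline to subtract. The wild-type sister already supplies the right comparison.

She should finish the analysis as follows.

1. Check sort purity and assay specificity as usual. Host cells carry the intact allele, so they must be kept out of the sorted fractions.
2. Calculate the knockout to wild-type ratio for each lineage in the inoculum and in every recipient.
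3. For each recipient and lineage, calculate L = log2(harvest ratio/input ratio). Zero means that the donors kept pace, and −1 means that the ratio halved.
4. Estimate mean L and its confidence interval, accounting for recipients that share a donor pair, and compare it with zero.
5. Compare CD8+ values with those of the other lineages within recipients to support the claim of selectivity.

If the intervals support the pattern, she can report that the knockout puts CD8+ T cells at a competitive disadvantage in the spleen at day 18, with no detectable effect on the other two lineages in this assay. A further claim about reduced expansion would require absolute counts and measurements of division and death. Her present claim needs no additional transfer group.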